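A neuroanatomist who traces cortical neurons projecting to the lower brain naturally assumes that the rest project within the forebrain. Small injections, however, miss the earliest-born neurons, which are then put in the wrong class unless that class is traced directly.

An auditory biologist may likewise expect the Myo7a promoter to label every hair cell containing MYO7A protein. Basal outer hair cells stay dark, probably because they use another transcription start. In neither case does unlabelled mean absent.

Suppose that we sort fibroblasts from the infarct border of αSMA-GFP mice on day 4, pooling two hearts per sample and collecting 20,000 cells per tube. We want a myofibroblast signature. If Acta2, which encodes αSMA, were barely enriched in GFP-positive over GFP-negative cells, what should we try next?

A class defined by leftovers collects the label's failures. Here those would be myofibroblasts, misfiled like the untraced neurons, and their RNA would obscure the signature. Tighter gates cannot find them.

This reporter overlooks some 80% of αSMA-positive cells on day 4, though its positives are almost 90% correct. Whereas the cochlear gap persists, this one, probably a delay, closes, and both measures exceed 90% on day 10. Either move to that day and verify it by co-staining, or keep day 4 and sort fixed cells on αSMA antibody, piloting RNA recovery. Before sequencing, test the negative fraction for αSMA protein and Acta2 RNA.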